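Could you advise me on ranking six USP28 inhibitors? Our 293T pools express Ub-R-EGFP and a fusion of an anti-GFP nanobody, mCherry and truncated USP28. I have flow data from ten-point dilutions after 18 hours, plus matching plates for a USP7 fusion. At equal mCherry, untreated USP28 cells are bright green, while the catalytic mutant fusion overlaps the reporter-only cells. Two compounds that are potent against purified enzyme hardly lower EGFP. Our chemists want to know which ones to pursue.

Most people would first normalize to untreated cells and fit dose-response curves, and that is the right move here.

That approach goes wrong when a nanobody binds so tightly that the attached enzyme protects the reporter without cutting ubiquitin. The sign is a dead fusion nearly as bright as the active one, and the remedy is an interface mutation that loosens binding. Your mutant fusion sits at baseline at matched expression, so your signal already depends on catalysis. Keep the construct.

Divide each well's mean EGFP by the untreated mean, plot that against log concentration, and fit a four-parameter logistic curve. Rank the compounds by IC50, reporting those that never reach half inhibition as above the highest dose. Analyze the USP7 plates identically, and flag anything that dims both pools as possibly nonspecific.

Treat the two disappointing compounds as weak in this cellular assay. Potency can drop hundreds of times between purified enzyme and cells, so a changed order is plausible. Send your chemists the most potent compounds that spare the USP7 pool.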